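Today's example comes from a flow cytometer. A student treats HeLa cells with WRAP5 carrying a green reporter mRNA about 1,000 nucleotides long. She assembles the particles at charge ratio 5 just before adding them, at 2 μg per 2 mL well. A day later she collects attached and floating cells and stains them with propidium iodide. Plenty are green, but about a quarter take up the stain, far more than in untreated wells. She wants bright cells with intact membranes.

These data arise because propidium iodide enters cells whose membranes are breached, the same kind of injury that lets lactate dehydrogenase escape. An amphipathic peptide can inflict that injury while delivering its cargo.

She should first try 1 μg per well. If that is too dim, she might conclude that damage is the price of brightness. But she has overlooked how old the particles are. After a month or more in the cold, the same mixture can be far gentler and still deliver well. Perhaps loose peptide joins the particles, or perhaps it sticks to the tube. Neither idea has been tested.

She calculates nanomoles of peptide as 3 × micrograms of mRNA × charge ratio ÷ positive charges per peptide. WRAP5 has five charges, so 10 μg at ratio 5 takes 30 nmol. She brings each component to the same volume in 5% glucose, pipettes RNA into peptide, waits 30 minutes and sonicates for five.

Now comes the step that matters most. She stores the assembled particles at 4 °C for about a month, since the shortest useful wait is unknown. She also keeps unmixed peptide and frozen RNA to make a fresh control.

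Before use, dynamic light scattering should show diameters of 50–90 nm and polydispersity around 0.4 or less. Another five minutes of sonication can restore an uneven preparation. She applies both ages on one plate for four hours without serum, which would nearly abolish expression, and then adds serum to 10%.

At 24 hours she reads everything in one session with identical settings. Using the stained fractions, she calculates toxicity as 100 × (treated − untreated) ÷ (fully permeabilized − untreated). She chooses the older batch if damage falls and brightness suffices. Losing both signals suggests lost material. The evidence is slim and comes from enzyme leakage with this one peptide and cell line, so her own plate must tell her how much she gains.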